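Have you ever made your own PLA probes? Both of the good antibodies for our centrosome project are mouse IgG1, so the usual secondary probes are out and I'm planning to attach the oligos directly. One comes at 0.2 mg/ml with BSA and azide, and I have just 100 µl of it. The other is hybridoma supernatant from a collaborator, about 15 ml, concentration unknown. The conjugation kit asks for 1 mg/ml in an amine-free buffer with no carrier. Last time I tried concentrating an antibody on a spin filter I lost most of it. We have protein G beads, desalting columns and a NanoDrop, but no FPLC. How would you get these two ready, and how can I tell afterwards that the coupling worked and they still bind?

I haven't done bench work myself, but I'd purify the supernatant and ask the supplier for a carrier-free version of the other. You have only 20 µg, often a whole reaction's worth before losses. Desalting won't remove BSA, so failing that, use a small-scale BSA removal kit.

For the supernatant:

- Ask whether it contains serum, because protein G also captures bovine IgG. If so, request a serum-free batch or use an anti-mouse IgG resin.
- Expect very roughly 150 to 750 µg. Clarify it and rotate overnight at 4°C with 50 to 100 µl of beads.
- Wash with PBS, elute in 50 µl fractions of 0.1 M glycine, pH 2.7, and neutralize immediately with Tris.
- Pool only the strongest fractions to avoid concentrating, then spin-desalt into PBS, twice if possible, since glycine and Tris compete in coupling. An A280 of 1.4 is about 1 mg/ml.

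Save some unconjugated antibody. After coupling, look for upshifted bands on SDS-PAGE, using silver stain to spare material. NanoDrop readings won't prove coupling, because free oligo absorbs too. Check binding by comparing centrosome staining before and after with an anti-mouse secondary.

Finally, test each conjugate in PLA with an anti-mouse probe carrying the opposite oligo. Centrosomal signal shows that both antibody and oligo work. Then run the pair, with single-probe and knockdown controls.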